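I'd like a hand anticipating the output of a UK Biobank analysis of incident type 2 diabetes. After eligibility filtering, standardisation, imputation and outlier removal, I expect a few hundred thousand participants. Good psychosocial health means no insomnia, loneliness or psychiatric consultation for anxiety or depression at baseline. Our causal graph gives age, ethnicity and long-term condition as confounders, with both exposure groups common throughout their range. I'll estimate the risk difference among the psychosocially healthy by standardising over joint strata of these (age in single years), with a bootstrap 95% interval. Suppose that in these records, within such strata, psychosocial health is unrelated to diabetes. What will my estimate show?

Consider one psychosocially healthy participant passing through the analysis. She is classified at baseline, placed with others of the same age, ethnicity and long-term condition status, and followed for diabetes. Her expected risk without good psychosocial health is borrowed from the less healthy members of that stratum. By supposition, their risk equals that of her own group. She may later become lonely or sleep badly, which matters for causal interpretation, but the stated independence concerns her baseline classification as recorded.

Could the procedure itself create a difference? The estimate averages the within-stratum risk differences, weighted by where the healthy participants fall. Each difference has an expectation of zero, so their average does too. Direct standardisation imposes no regression shape that could be wrong, and single-year strata leave negligible room for residual age differences. Imputation and outlier removal can distort associations, but independence is assumed in the records being analysed.

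A participant could also find no comparator in her stratum, for instance in a small ethnic group at an extreme age. Such cells would need to carry substantial weight to move the result. With a few hundred thousand people and both exposure groups common throughout, they will carry very little.

The estimate should therefore lie close to zero, with a narrow bootstrap interval that includes zero about 95% of the time. As a rough illustration, 150,000 people per group and a 3% risk would give a margin of about 0.12 percentage points either way. The crude risks may still differ because of the three confounders, but standardisation will remove that difference.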